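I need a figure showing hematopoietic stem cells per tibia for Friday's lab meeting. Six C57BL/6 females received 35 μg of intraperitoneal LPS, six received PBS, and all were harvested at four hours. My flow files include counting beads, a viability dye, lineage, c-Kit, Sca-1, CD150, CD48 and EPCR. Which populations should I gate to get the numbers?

Take live singlets through lineage-negative, c-Kit⁺ Sca-1⁺ and CD48⁻ CD150⁺ gates, and stop there. Stem cells per tibia equal (gated events ÷ bead events) × beads added ÷ fraction of the tibia stained.

Give EPCR (CD201) its own graph. By four hours, LPS has turned it down on stem cells that are still present, so using it alongside or instead of Sca-1 would show a loss that never happened. The conventional total should hold steady, though support is narrow, so check your Sca-1 and c-Kit overlays for shifts.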